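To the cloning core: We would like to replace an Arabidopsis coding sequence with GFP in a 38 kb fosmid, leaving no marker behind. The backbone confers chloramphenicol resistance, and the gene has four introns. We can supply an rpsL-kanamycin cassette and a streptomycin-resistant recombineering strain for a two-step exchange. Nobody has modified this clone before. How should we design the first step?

Thanks for the details. Your route passes through a construct containing a part that you will later discard, and that part can go in facing either way. Such choices tend to be made casually because they leave no trace in the product. But cells have to maintain every intermediate, and one arrangement may be stable where the other isn't.

Here the fosmid must survive in E. coli while carrying the cassette. If you picked a direction that it couldn't tolerate, you might lose weeks adjusting electroporation, or decide that the gene can't be replaced.

In a BAC carrying human transthyretin, this cassette fails to give stable intermediates when it points with the gene, but works when reversed, despite having its own promoter. Nobody knows why. That is one locus in a different vector, so for your fosmid it is only a suspicion, and I can't tell you which direction would be better.

Please build both in parallel. Order two primer pairs with the same 50-base homology arms, exchanging the 24-base cassette-binding segments between forward and reverse primers. Screen both junctions by PCR, pairing the primers to suit each orientation. Then move digest-verified DNA into a fresh streptomycin-resistant host on chloramphenicol and kanamycin. Carry forward whichever version keeps its digest pattern and streptomycin sensitivity after regrowth, and put GFP in facing the gene's direction.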